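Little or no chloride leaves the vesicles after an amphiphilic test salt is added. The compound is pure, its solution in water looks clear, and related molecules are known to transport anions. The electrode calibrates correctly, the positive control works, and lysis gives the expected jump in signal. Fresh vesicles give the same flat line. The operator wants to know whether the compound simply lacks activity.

Possible cause: The stock solvent may be masking transport. A self-associating salt can be active from DMSO and silent from plain water. Replacing the vesicles leaves delivery unchanged, so it cannot settle the question.

Remedy: Switch to a 5 mM stock in neat DMSO and dispense it into the stirred suspension without predilution. For 10 mol%, use 20 µL per micromole of lipid. If the response stays weak, add larger volumes of that stock, since half-maximal efflux can require over 15 mol%. Pair every volume with a DMSO blank, and stay below the level at which solvent makes the vesicles leak.

Confirmation: This fix has mixed support across laboratories, so verify it locally. Using one vesicle batch and one dose, compare blank-corrected efflux from DMSO, water and 95:5 water/ethanol. A gap shows that activity depends on delivery. Quote the stock solvent and concentration with the result.

Limits: Largely aqueous stocks sometimes succeed. With a pH-gradient readout, certain salts have similar potency from water/ethanol and DMSO, and the reason for the different behavior has not been established.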